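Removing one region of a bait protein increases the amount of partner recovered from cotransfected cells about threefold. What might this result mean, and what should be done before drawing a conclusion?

The deleted region may normally restrain binding, for example by folding over the binding site, carrying an inhibitory modification or recruiting a competitor. First, however, rule out the commoner explanation that the deletion simply puts more bait on the beads. Deletions often improve expression, solubility or tag accessibility. Partner levels can also shift between cotransfections, and a full-length bait that lowers its partner's level will make the deletion look like a better binder.

Blot inputs and eluates for both proteins, keeping signals in the linear range. Divide recovered partner by input partner, subtract the same ratio for partner with tag alone, and compare at similar bait recovery. If the increase disappears, protein levels explain it. If it persists, adjust plasmid amounts until the inputs match, keeping total DNA constant with empty vector, and repeat in three independent transfections. Try the reciprocal pull-down too. For incubations lasting hours, blot the whole reaction at the start and end, since constructs can degrade unequally even in the cold. If one fades, shorten the incubation or try 20 µg/mL MG-132 in every lysate, as ordinary cocktails inhibit the proteasome poorly.

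Two other explanations then deserve attention. The deletion may move the bait into the partner's compartment, which immunofluorescence will reveal. Mixing lysates from separately transfected cells also helps, since it equalizes partner input, and an increase that survives mixing does not depend on the proteins meeting in the cell. Alternatively, the shortened protein may be misfolded and sticky. Suspect this if it also recovers an unrelated protein or more HSP70, or if its advantage vanishes after a 100,000 g spin or washes in 300 mM salt. For nucleic acid binding proteins, add Benzonase to exclude bridging by DNA or RNA.

If the effect survives, map it with smaller deletions or point mutations, and replace the region with a flexible linker to test whether spacing alone matters. Suppression of binding by the isolated region, supplied separately, would support autoinhibition, although failure would not exclude it because a tethered segment has a much higher local concentration. Affinity measurements with purified proteins are the best test of a direct effect, while NanoBRET is a useful alternative if purification is impractical.

Until then, report that the deletion increases partner recovery. A threefold change in a co-IP does not establish a threefold change in affinity.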